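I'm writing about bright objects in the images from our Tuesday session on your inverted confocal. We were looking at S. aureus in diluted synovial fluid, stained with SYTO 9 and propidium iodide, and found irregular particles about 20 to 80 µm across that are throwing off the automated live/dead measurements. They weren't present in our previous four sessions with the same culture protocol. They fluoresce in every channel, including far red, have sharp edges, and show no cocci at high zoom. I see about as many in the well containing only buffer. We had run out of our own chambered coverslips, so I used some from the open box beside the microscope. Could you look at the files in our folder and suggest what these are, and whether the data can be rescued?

These are most likely dust or other debris from the chambered coverslips in the open box. I can't open your folder from here, so I'm going on your description, but similar numbers in the buffer-only well rule out the culture and synovial fluid. Sharp edges, no cocci and fluorescence in every channel also fit inert material.

To confirm it, image an unused chamber from that box and one from a sealed pack, first with filtered water and then with your buffer and stains, using Tuesday's settings. Particles only in the open-box chamber settle it. If they appear in both after adding reagents, filter the buffer at 0.2 µm and use fresh, briefly spun dye aliquots.

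The data can probably be rescued. Where you recorded far red, threshold that channel to make a debris mask, expand it by a few pixels, and exclude those regions from both measurement channels. Set the cutoff using the buffer well, and check that it spares dead cells, since propidium iodide can bleed into far red. Apply the mask before any automatic thresholding, because bright particles distort the thresholds for the whole image. Avoid filtering on size alone, as real aggregates in synovial fluid can be just as large.

For images without far red, outline the particles by hand with the treatment labels hidden. Use the same rules throughout, normalise any coverage measurements to the remaining area, and drop fields where glare obscures the bacteria. Compare a handful of corrected fields with manual counts, and mention the masking in your methods. You should only need to repeat the session if few usable fields remain, or if the gain was turned down for the particles so far that the cells are too dim to segment.

For your next booking, bring sealed chambers and look at the buffer well before loading the samples.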